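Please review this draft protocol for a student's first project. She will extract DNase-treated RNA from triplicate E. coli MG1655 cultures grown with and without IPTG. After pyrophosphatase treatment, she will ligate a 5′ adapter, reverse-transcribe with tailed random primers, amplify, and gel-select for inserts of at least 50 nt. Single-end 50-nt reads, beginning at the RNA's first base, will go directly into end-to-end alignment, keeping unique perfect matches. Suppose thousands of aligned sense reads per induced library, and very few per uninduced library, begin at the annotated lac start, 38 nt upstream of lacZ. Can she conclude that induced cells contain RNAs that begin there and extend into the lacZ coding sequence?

I need two things to hold: the first base of each read must mark a real RNA 5′ end, and the same molecule must continue into lacZ. With a 38-nt leader, a 50-nt read starting at the annotated site covers the leader and 12 nt of coding sequence. The reads go directly into end-to-end alignment and must match perfectly, so a shorter leader-only RNA cannot be counted through trimming or soft clipping.

Could those last 12 bases come from something other than the RNA? My best candidate is the random primer, whose sequence becomes part of the insert. An RNA ending within the leader might acquire extra bases from the primer and its tail, then slip through an imperfect gel cut. But the random portion has to anneal to the RNA, and any overhang or tail would have to match lacZ exactly through position 50. Twelve chance matches occur about once in 17 million tries, which cannot plausibly supply thousands of reads per library. Even if I discount the last six to nine bases of a minimal insert as primer-derived, the copied sequence still reaches the coding region.

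Contaminating DNA is also a poor explanation, given DNase treatment and a sense-strand signal at one position that depends on IPTG across triplicates. Premature stopping by reverse transcriptase would not create a false start, because the cDNA must reach the ligated adapter to amplify. Ligation bias and PCR duplication could distort the counts, but would not invent the same junction in independent libraries. Pyrophosphatase treatment allows both primary and processed ends to be captured, so this design alone does not prove initiation there. However, she claims only that RNAs begin there, and she makes no claim that they are full length.

I see no appreciable risk to the conclusion as worded. She can run the protocol as drafted and, given that result, draw it.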